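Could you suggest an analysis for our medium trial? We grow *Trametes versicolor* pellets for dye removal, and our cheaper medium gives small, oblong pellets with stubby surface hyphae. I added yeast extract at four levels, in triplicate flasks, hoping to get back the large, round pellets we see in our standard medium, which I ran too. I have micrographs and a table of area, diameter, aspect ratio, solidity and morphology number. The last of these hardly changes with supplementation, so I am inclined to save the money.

Before dropping the supplement, take that score apart. Morphology number ignores size and approximates (solidity/aspect ratio)^1.5. If healthy hyphae come back in patches, they roughen the outline, and the lost solidity can offset the improved roundness.

Graph each column against yeast extract level, using flask means and marking the standard medium. Add the pelleted percentage, which is 100 × pellet area / total fungal area, after checking on outlined images that your size cutoffs exclude debris and keep mats out of the pellet class.

Wherever solidity departs from the standard while other measures approach it, examine the edges for healthy outgrowth, breakage or tracing errors. Then rank the levels by their gaps from the standard in diameter, aspect ratio and pelleted percentage, with intervals based on flasks. Count solidity only if the pictures show it following recovery, and report any disagreements.

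The patchy regrowth explanation comes from limited visual evidence in *Aspergillus niger*, so let your own micrographs decide whether it applies to *Trametes*.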